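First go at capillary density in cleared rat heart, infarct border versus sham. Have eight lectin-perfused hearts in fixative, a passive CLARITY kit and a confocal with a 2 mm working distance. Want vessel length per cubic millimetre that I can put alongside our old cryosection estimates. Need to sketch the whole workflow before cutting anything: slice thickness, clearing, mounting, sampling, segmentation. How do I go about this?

I'd use 1 mm transverse slices and correct every density for swelling, since 20% linear expansion lowers length per volume by about 31%. Pilot a spare slice first, because SDS can strip or dim lectin. Move the hearts into PBS with azide after about 24 hours of fixation, as longer slows clearing.

Cut three slices per heart through the infarct, with matching sham levels, and keep adjacent tissue for cryosections. Photograph each slice and measure its thickness now and again in mounting medium. Following your kit, expect one to three days in hydrogel at 4 °C, degassing, three hours of polymerisation at 37 °C, and one to three weeks in 4 to 8% SDS at 37 °C. Wash for two days in PBS with 0.1% Triton. If lectin fades, try a rat-reactive endothelial antibody, or 300 µm slices with index matching alone.

Equilibrate in matching medium for one to two days and mount with spacers under a coverslip. Ideally use a 20× objective suited to that index, sampling at about 0.6 µm laterally and 1 to 2 µm axially. Define the border beforehand, say viable myocardium within 500 µm of scar in original dimensions. Take four to six systematically placed stacks per slice from a random start, each 200 to 300 µm deep, avoiding cut surfaces and matching transmural position in shams.

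Segment blind using a vesselness filter or ilastik, skeletonise, prune spurs, and check against hand tracing. Divide length by tissue volume, then multiply by the linear expansion factor squared. If swelling differs between axes, rescale the images first, and measure border and sham separately. Each heart is one replicate, and lectin reports perfused vessels only.

Your old counts per square millimetre need converting too. Length density is twice the profile density for isotropic sections, but approaches the profile density itself when capillaries are cut transversely. Running the old protocol on the adjacent tissue gives you the direct calibration.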